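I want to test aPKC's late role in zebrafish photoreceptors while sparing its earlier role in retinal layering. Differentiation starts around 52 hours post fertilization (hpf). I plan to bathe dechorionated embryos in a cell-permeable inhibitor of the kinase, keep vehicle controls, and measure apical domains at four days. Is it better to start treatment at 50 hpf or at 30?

**Best answer:** Intervening two hours before an event can fail when the treatment merely halts production, leaving earlier molecules to carry on. That is probably why caged translation-blocking morpholinos against these polarity proteins must be activated at about 30 hpf, nearly a day early, and do little at 42.

Such a delay requires that existing protein escape the treatment. Your compound acts on the kinase itself, old and new alike, so there is no decay to wait for. Direct inhibition from 50 hpf is early enough to shrink the apical domain, whereas starting at 30 would suppress the kinase during layering. Add it at 50 hpf.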